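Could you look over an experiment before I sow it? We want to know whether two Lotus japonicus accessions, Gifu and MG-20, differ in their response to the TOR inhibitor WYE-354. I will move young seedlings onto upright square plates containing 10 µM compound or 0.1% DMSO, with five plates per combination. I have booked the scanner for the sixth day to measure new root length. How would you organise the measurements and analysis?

A root's final length adds together every day's growth, whether or not the compound was active that day. WYE-354 precipitates readily above 10 µM, which may explain why its effect on Arabidopsis roots can wear off within 48 hours. If that happens in Lotus, different accessions could look alike by day six. The evidence is sparse, so build in a check.

Keep your scanner booking, but tick each tip's position on the plastic at transfer and at the same hour daily. Use newly poured plates stored in darkness. From the scan, measure between ticks. For every interval, divide an accession's mean elongation on WYE-354 by its mean elongation on DMSO during that interval.

Ratios drifting back to 1 mean you should compare both accessions over the same early, inhibited days. A sustained plateau means you can use the plateau or the total. Test accession by treatment on log elongation, allowing for plate.

Add AZD-8055 plates as a stable reference. If they stay inhibited while WYE-354 roots recover, suspect the compound before calling either accession resistant.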